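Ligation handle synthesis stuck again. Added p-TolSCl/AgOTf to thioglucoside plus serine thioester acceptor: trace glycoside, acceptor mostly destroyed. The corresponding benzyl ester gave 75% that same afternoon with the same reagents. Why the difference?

Most likely the promoter is attacking your thioester, turning it into an acylating agent that hydrolyzes or reacts with hydroxyls. The benzyl ester has no such sulfur, and its 75% clears your reagents. NIS risks the same damage.

1. I'd preactivate, so the donor consumes the p-TolSCl first. Stir donor alone in dry dichloromethane over sieves, cool to −78 °C, and add AgOTf (3 equivalents), then p-TolSCl (1.0, no excess). Once TLC shows no donor, add acceptor (0.9), warm to −20 °C over an hour, and quench with DIPEA. Silver remains and could still activate your thioester, so run a pilot and check the product mass.
2. If that fails, switch donors. Hydrolyze the thioglucoside (NBS, wet acetone), make the trichloroacetimidate (trichloroacetonitrile, catalytic DBU), and couple 1.3 equivalents using 0.1 equivalent of TMSOTf in dry dichloromethane, from −30 to 0 °C.
3. Alternatively, deprotect your benzyl ester glycoside, if its protecting groups allow, and install the thioester last. Use thiol, PyBOP and minimal DIPEA at −20 °C, checking for epimerization and elimination.

To confirm, expose a little acceptor to the promoter alone and run a TLC.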